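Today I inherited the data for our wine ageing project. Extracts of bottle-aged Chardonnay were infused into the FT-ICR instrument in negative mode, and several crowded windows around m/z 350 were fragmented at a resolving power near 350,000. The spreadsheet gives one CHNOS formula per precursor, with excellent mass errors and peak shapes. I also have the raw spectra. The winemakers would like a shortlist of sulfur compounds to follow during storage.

Could these peaks hold anything besides isomers? Wine contains phosphorus and halogens, and compositions within roughly 1 mDa will merge. Keeping only formula-compatible losses would conceal that.

So I will recalibrate, retain unassigned fragments, and subtract every measured product mass from every precursor mass in its window. I will compare the differences, at ±0.2 mDa, with negative-mode losses including P, Cl and F. Repeated contradictions above the decoy rate, especially on CHOS candidates, mean reassigning with those elements. I don't know how common this is in wine, so suspects get remeasured at higher resolution.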